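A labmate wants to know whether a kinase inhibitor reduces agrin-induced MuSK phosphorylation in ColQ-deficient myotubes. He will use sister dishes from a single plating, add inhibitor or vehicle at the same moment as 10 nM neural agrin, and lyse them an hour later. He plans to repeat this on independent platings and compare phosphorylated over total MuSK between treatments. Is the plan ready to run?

The plan is sound. The reason to look twice is that phospho/total can mislead when the groups start with different amounts of receptor within the ligand's reach. Compared with a wild-type line, cultured ColQ-deficient myotubes have as much MuSK overall but some 40% less on the surface, so a normal ratio after agrin hides substantially higher phosphorylation per surface receptor. A comparison of genotypes calls for biotinylating unstimulated dishes and showing the ratio with and without division by surface MuSK.

Here, every dish comes from the same deficient culture, and the inhibitor arrives together with the agrin. It has no opportunity to alter the surface pool beforehand, so both arms begin stimulation with the same surface MuSK. Correcting would divide both ratios by the same number, which cancels when one is compared with the other.

He should run the experiment as written, calculate phospho/total for each dish, and report the inhibitor value as a fraction of the vehicle value from the same plating.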